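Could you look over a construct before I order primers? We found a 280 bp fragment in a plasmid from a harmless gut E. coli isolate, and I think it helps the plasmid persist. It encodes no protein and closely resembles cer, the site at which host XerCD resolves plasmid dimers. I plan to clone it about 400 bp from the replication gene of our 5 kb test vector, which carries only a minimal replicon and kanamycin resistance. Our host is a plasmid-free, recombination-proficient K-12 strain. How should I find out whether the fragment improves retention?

Clone it directly, as you planned. Placing a stability module beside a replication gene is a concern when the module is a type IA partition cassette. Its ParB protein loads at parS, spreads along the DNA and can silence the vector's own genes, hiding any benefit. Such cassettes call for flanking lac operators and lacIq on the backbone, so that bound LacI can confine ParB. Your fragment is a recombination site that encodes no protein, and neither the vector nor the host supplies a ParB. There is nothing to confine.

1. Confirm that the empty vector is readily lost from your strain without kanamycin. An already stable vector leaves no room to see an improvement.
2. Insert the fragment, verify the construct by sequencing, and transform the same strain with the construct and the empty vector separately.
3. Grow three independent colonies of each with kanamycin. Wash the cells and plate dilutions on nonselective agar for generation zero.
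4. Dilute 1:1,000 into antibiotic-free broth and regrow to the original density, which takes about ten generations. Make four such passages, plating without antibiotic after the second and fourth.
5. Replica plate onto kanamycin. Retention at 0, 20 and 40 generations is the number of resistant colonies divided by all colonies tested.
6. Compare the two retention curves, showing each culture separately.

Consistently higher retention with the fragment means that it stabilizes this vector. If the curves overlap, report that it gives no detectable benefit under these conditions. It is also worth running uncut DNA of both plasmids on a gel. A working resolution site should shift multimers toward monomers, and it can only be expected to help if multimers contribute to your vector's loss.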